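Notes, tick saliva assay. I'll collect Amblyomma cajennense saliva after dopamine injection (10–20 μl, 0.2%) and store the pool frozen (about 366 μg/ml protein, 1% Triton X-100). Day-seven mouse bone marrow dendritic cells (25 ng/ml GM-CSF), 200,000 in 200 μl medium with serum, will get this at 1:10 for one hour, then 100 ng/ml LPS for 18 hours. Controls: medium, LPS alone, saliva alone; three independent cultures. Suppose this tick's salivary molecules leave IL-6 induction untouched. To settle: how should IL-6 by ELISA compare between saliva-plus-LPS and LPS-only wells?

The obvious expectation is that IL-6 will be about equal in saliva-plus-LPS and LPS-only wells, with both far above medium, since the salivary molecules leave induction untouched.

That requires the cells to survive the preparation, and the stock contains 1% Triton X-100. A 1:10 dilution gives 0.1%, or roughly 1.6 mM. This is about six or seven times the critical micelle concentration and is a level routinely used to permeabilise or lyse cells. Serum binds some detergent, but ordinary culture amounts will not protect against this much. The dendritic cells should die within the first hour, before LPS arrives. They hold little preformed IL-6, so lysis will not release a substitute signal.

The controls would not expose this by ELISA. LPS-only wells receive no detergent and will respond normally, while saliva-only wells will read low whether the cells are resting or dead. All three cultures would reproduce the same false suppression.

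I should collect fresh saliva without Triton, filter it and freeze it in aliquots, then check viability alongside IL-6. Diluting the existing pool to roughly 0.001% Triton would also cut salivary protein to about 0.4 μg/ml, making it a poor test. A well with 0.1% Triton plus LPS would confirm the artefact.

As planned, saliva-plus-LPS wells will give IL-6 near background, far below LPS alone, because the detergent has killed the cells. Equal responses should appear only with detergent-free saliva.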